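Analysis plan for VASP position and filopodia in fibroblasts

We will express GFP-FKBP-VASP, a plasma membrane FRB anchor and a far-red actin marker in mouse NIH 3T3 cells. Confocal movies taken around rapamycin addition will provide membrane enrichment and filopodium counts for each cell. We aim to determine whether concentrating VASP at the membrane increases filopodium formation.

We will first test 1 µM rapamycin alone, with free mCherry-FKBP co-expressed. Intact actin hinders DAAM1 recruitment in HeLa cells, and a similar failure here could resemble inactivity. Adequate VASP relocation will mean keeping rapamycin alone, while movement of neither protein will prompt drug and anchor checks. If only mCherry-FKBP moves, we will try adding 500 nM latrunculin A. Continued failure will direct us to tag access and other tethers. Success will mean using both drugs, washing into rapamycin-containing medium, and comparing counts against identically pulsed cells without rapamycin.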